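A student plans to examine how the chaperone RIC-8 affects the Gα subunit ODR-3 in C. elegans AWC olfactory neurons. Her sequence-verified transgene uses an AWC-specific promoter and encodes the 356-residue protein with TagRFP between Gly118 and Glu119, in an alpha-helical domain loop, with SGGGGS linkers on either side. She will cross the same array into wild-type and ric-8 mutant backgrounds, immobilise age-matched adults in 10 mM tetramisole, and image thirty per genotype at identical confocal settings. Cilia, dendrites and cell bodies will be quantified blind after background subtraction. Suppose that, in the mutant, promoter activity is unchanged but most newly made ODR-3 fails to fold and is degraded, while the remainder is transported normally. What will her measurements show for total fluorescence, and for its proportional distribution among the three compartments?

My first question is what the tag does besides glow. A whole fluorescent protein could disturb Gα folding, but this insertion sits in a helical-domain loop, a region that commonly tolerates one, with flexible linkers. It leaves the lipid-modified amino terminus and receptor-binding carboxyl terminus free. The same array is used in both backgrounds, so a modest folding penalty is shared. To erase the comparison, the tag would have to wreck folding or targeting even in wild type, which seems unlikely and would probably be evident from poor ciliary localisation.

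Could TagRFP outlive the ODR-3 around it? It is sturdy and remains fluorescent in acid, so material sent to lysosomes could inflate the cell-body signal. That would need a substantial share of the rejected protein to leave a mature fluorophore behind. I would expect newly misfolded Gα to go mainly to the proteasome, much of it before the red chromophore matures, so this is probably a minor contribution. Bright somatic puncta would make me reconsider.

I also wonder about tetramisole, which activates cholinergic receptors as it paralyses the worms. A brief exposure shared by both genotypes is unlikely to destroy or redistribute much of an accumulated protein pool. Background subtraction matters more in a dim mutant, but it should chiefly make the faint dendritic measurement noisier.

Under the stated supposition, then, I expect substantially lower total fluorescence in the mutant, with cilia, dendrites and cell bodies all dimmer by roughly the same factor. If a quarter as much protein survives, each should retain roughly a quarter of its integrated signal. Each compartment's share of the total should stay about the same, including the normal ciliary enrichment. She should calculate those shares from integrated intensities, since mean brightness also depends on cilium size.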